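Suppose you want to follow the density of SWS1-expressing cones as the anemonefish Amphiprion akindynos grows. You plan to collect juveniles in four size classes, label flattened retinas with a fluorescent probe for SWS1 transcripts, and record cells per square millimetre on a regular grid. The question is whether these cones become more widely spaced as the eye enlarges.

Measure these densities by cell shape. In this species, wholemount fluorescent in situ hybridization generally yields lower densities and more variable maps than morphological counting, which could distort a growth trend. The difference is known only qualitatively, and its cause is unsettled.

Use the probe to confirm that SWS1 marks all single cones in each size class. Reserve additional retinas, fix them without hybridizing, and divide the single cone count at each grid site by the area counted. Plot those densities against body length as your measure of SWS1 cones.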